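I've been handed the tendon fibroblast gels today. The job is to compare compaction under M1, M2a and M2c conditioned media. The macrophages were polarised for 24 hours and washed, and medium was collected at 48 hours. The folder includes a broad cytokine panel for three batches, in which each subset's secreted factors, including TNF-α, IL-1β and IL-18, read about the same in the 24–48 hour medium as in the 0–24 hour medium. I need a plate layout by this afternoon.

Media like these come from refeeding washed cells, so they hold only what is released afterwards. That would worry me if the M1 cytokines had peaked early and left with the wash, making the subsets look falsely similar. Here, the panel shows that each profile carried through into the second day, so I can use the collected media as they are.

I'll lay out the three subsets and plain medium for every batch, at equal serum. I'll image at baseline and daily to 72 hours, then compare percentage area lost, treating batches as replicates.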